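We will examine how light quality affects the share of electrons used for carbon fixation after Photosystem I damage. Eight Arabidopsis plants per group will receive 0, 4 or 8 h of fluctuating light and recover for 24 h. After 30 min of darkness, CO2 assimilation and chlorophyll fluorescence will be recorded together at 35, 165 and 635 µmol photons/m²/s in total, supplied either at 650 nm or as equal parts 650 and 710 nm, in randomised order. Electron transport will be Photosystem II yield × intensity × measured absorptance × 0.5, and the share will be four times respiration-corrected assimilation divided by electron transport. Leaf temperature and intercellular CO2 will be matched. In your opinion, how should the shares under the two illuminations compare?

Fluorescence gives the yield per photon absorbed by Photosystem II, so the factor 0.5 assumes that it receives half of the absorbed light. That is a fair approximation at 650 nm, but 710 nm mainly excites Photosystem I. Measuring total absorptance does not correct this split.

Is the error large enough to matter? Allowing for weaker absorption at 710 nm, Photosystem II might receive roughly 0.35 to 0.40 of the absorbed mixture. Using 0.5 would overestimate electron transport and understate the share by roughly 20 to 30%. Conversely, an allocation above 0.5 under red light would inflate the share. State transitions are too limited to cancel the spectral difference, and damage may alter the split further, so undamaged controls cannot supply a universal correction.

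The calculated share should therefore be lower under 650 plus 710 nm, even if the true share is unchanged. Before interpreting this as diversion of electrons, calibrate the factor for each spectrum and damage group using assimilation and fluorescence at low light in about 2% oxygen.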